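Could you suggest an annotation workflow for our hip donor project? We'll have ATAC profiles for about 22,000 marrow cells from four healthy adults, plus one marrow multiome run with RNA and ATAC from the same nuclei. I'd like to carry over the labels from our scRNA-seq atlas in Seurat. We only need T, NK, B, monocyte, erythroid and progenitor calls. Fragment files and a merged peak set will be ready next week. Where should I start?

Start from the fragment files and build gene activity scores, meaning accessibility pooled by gene. The merged peaks are the customary input, but in healthy human marrow they give noticeably more wrong broad labels when you transfer through a multiome bridge.

1. Count fragments per gene in both the multiome nuclei and the 22,000 query cells. The gene body plus 2 kb upstream is a reasonable convention.
2. Use identical gene definitions and normalization for the two matrices.
3. Keep the multiome run as your bridge, with its RNA providing the connection to the atlas.
4. Compute the bridge's ATAC reduction from its gene activity matrix.
5. Project the query into that reduction and transfer the labels with Seurat bridge integration.

If your query is standalone scATAC-seq, the advantage is less certain, as it isn't established for that design. Save the merged peaks for later enhancer or motif work, and make your six calls from gene activity unless held-out tests on your own data consistently show peaks doing at least as well.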